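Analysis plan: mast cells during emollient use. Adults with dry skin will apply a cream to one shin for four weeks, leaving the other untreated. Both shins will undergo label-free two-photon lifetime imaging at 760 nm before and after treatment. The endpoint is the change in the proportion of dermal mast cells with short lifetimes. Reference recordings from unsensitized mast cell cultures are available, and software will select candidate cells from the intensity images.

Acquisition will be calibrated in living skin. In forearm dermis, short-lifetime cells outshine long-lifetime cells roughly 2.5-fold, opposite to unsensitized cultures, so selection by intensity could inflate the short-lifetime proportion. Because that ratio is unverified for shins, we will first measure both groups there at matched depths.

Holding power constant and safe, we will multiply pilot exposure by the required photon count over the dimmer group's binned count. Software thresholds will accommodate that group. If longer, lower-threshold rescans raise the long-lifetime share, we will revise the settings before collecting baseline images.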